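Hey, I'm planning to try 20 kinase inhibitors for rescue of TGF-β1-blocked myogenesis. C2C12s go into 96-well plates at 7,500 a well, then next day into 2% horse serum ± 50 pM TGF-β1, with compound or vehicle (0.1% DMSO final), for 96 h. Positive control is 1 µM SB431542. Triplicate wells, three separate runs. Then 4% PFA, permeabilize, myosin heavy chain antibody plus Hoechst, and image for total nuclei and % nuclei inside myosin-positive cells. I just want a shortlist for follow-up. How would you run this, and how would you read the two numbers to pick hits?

Standard image analysis was built around flat, separate cells with one nucleus each, whereas myotubes are long and multinucleate. That would matter if you drew a cell around each nucleus, but scoring nuclei within a myosin mask avoids the assumption. C2C12 cultures are flat enough that clustered or overlying nuclei should cause small errors relative to the gap between blocked and rescued wells. Check the segmentation on both controls.

The percentage could also rise because a compound kills undifferentiated cells. However, going from 5% to 25% that way requires losing 80% of the nuclei, which your total count would expose. A modest drop can accompany real rescue, since differentiating cells stop dividing.

I'd run it as planned, with vehicle, TGF-β1 plus vehicle, and TGF-β1 plus SB431542 on every plate. Use inner wells, renew medium and treatments at 48 hours, and wash gently to retain myotubes. Expect TGF-β1 to suppress the myosin-positive percentage and SB431542 to restore it to around the untreated level or above. Scale each plate from TGF-β1 alone (0% rescue) to SB431542 (100%). As starting cutoffs, shortlist compounds giving at least 30% rescue, clear of vehicle scatter, in two or more runs while retaining roughly 70% of the SB431542 nuclear count. Multiply your two numbers to confirm that the absolute number of nuclei in myosin-positive cells rises too. Retest apparent hits with heavy cell loss at lower doses, and use the wells without TGF-β1 to flag general differentiation enhancers.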